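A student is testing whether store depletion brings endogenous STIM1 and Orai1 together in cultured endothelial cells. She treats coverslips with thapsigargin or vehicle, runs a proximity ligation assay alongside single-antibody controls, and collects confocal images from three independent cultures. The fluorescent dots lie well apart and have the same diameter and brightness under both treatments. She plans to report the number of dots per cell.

Her plan is sound. Counting can mislead when a stimulus gathers proteins into clusters and the dots grow without multiplying, possibly because neighboring amplification products merge. Where that may be happening, count, area and intensity should be compared in positive and negative controls before one is chosen. Her dots, however, are sparse and keep their size and brightness, so there is no growth for a count to miss.

She should outline each cell without reference to the assay channel and subtract background. She then sets one threshold per experiment from the single-antibody controls, making sure that it retains the dots in vehicle-treated cells. Analyze Particles in Fiji, with a minimum size that excludes noise, gives the number in each outline. The response for each culture is the mean count per treated cell minus the mean count per vehicle cell, and the three cultures are the replicates.

Laboratories differ on whether depletion changes dot number or size, so anyone using another system should check that size stays constant there too.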